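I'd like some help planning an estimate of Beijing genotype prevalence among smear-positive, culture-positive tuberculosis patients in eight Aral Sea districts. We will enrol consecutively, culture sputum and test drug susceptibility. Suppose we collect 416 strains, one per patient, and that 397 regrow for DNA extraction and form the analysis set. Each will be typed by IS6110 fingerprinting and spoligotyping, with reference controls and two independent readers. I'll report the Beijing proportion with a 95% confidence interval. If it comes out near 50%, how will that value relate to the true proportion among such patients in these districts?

The 19 strains that fail to regrow deserve a moment's thought, because regrowth could depend on genotype, drug resistance or the kind of patient. However, they make up only 4.6% of the collection, which tightly limits their influence. Suppose 199 of the 397 typed strains are Beijing, or 50.1%. If none of the missing strains were Beijing, the full-survey figure would be 199/416, or 47.8%. If all were, it would be 218/416, or 52.4%. Even these extremes move the estimate by only about 2.3 percentage points, and a realistic imbalance would move it less.

Sampling uncertainty is larger. With 397 patients and a proportion near one half, the standard error is about 2.5 points, giving a 95% confidence interval of roughly 45–55%.

With consecutive enrolment and the typing you describe, your value should be a good estimate of the true proportion. You can report that about half of smear-positive, culture-positive patients in these districts carry Beijing strains, giving the interval and stating that 397 of 416 strains were typed.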